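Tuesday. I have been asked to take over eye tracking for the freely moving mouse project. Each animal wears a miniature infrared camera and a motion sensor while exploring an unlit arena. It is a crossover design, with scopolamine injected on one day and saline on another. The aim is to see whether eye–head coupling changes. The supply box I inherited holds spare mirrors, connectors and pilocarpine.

What catches my attention is that our only constricting drop is a muscarinic agonist, while the injection is a muscarinic antagonist. I could lose the pupil behind the eyelids on precisely the drug days. More pilocarpine would still face blocked receptors, so I need to reduce the adrenergic pull on the iris too. I'll give brimonidine 0.2%/timolol 0.5% plus pilocarpine on both crossover days, keeping the drops out of the contrast. I have only reported experience to go on, so I'll pilot tracking and check that brimonidine doesn't make the mice drowsy.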